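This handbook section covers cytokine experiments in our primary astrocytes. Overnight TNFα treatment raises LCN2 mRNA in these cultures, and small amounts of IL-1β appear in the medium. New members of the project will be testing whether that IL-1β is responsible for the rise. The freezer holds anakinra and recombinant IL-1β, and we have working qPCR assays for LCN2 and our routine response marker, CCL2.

1. Measure both genes across overnight IL-1β dilutions until LCN2 reaches baseline, because genes sharing a receptor can saturate at widely separated doses.
2. Select a challenge that fully induces LCN2 and covers plausible endogenous IL-1, so the test is demanding enough.
3. Find a nontoxic anakinra concentration that returns LCN2 itself near baseline. Even a tenfold CCL2 drop could leave LCN2 saturated.
4. Include that challenge, with and without anakinra, in every TNFα experiment. Unless LCN2 is blocked there, an unchanged TNFα response cannot exclude IL-1.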